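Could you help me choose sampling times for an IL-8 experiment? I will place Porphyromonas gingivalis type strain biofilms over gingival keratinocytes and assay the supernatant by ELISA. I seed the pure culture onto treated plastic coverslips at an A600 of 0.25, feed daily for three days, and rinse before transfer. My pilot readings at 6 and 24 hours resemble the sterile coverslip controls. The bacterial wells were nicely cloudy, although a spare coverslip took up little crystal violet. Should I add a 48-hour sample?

Your ELISA readings come from cells exposed to whatever survived the rinse, which appears to be very little. Heavy seeding can reduce or prevent P. gingivalis biofilm formation even in cloudy wells, so fix that before extending the exposure.

Reseed at an A600 of 0.01, which establishes well despite daily feeding. The evidence is one laboratory's unquantified observation, so grow 0.003, 0.03 and your current density alongside it, using three independent cultures. Compare crystal violet after rinsing, subtracting a medium-only coverslip. Then repeat your original sampling times with the density that attaches best.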